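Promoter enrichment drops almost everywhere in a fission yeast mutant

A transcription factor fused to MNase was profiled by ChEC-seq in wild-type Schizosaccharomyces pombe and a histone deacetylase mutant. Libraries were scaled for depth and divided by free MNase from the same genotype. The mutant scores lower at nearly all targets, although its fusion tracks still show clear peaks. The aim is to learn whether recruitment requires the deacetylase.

Free-MNase signal depends on genotype too. A mutation can increase the enzyme's expression or open chromatin, inflating the denominator in a way that depth scaling does not remove. Retained binding then appears lost.

**Diagnosis.** Blot both MNase proteins in both backgrounds and superimpose the scaled control tracks. A difference in either calls for an internal reference.

**Remedy.** Verify that transcription end sites in your strains are accessible, unbound by the factor and not selectively altered by the mutation. Otherwise this remedy is unsuitable. In each library, total the counts per million in the 500 bp upstream of each start site (U) and the 500 bp centered on that gene's end site (T). Average agreeing replicates, compute E = log2(U/T), and examine E(mutant) − E(wild type) over predefined target sets.

**Verification.** Display free-MNase E separately as a negative control. It should be low and steady, with the wild-type fusion well above it. A control shift matching the fusion's rules out a binding claim. Support for this ratio is thin and comes from budding yeast, so check important conclusions by ChIP.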